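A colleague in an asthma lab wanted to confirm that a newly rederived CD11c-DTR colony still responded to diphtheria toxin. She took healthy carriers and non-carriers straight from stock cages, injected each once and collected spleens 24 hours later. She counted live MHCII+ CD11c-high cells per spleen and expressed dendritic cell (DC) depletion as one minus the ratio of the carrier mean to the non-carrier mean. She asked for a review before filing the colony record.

Her analysis is appropriate. A broad DC gate becomes unreliable during repeated CD11c-directed depletion in inflamed lung, where a rise in CD64+ inflammatory DCs can cancel out conventional DC losses. Her samples are spleens from healthy stock animals, taken a day after a single injection. The gate there consists overwhelmingly of conventional DCs, so its size tracks the cells she meant to remove. Absolute counts and toxin-treated non-carriers give the right comparison. She can file the calculation as it stands, with no further staining.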